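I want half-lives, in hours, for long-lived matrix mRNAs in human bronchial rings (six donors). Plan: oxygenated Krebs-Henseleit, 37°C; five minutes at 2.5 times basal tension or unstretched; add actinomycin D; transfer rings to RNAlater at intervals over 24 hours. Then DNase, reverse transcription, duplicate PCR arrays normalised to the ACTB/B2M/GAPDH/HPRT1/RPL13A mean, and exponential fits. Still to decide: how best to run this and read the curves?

Actinomycin D stops synthesis of the reference transcripts as well as the targets. ACTB, B2M, GAPDH, HPRT1 and RPL13A will therefore decay too, and each normalised curve will report the target's decay constant minus the references' average. For long-lived matrix mRNAs, these rates are probably comparable. As an illustration, a true half-life of 16 hours against a reference half-life of 24 would appear as 48 hours. A target matching the references would look flat, and a more stable one would rise.

Stretch might also shift the reference levels, but five minutes allows little new transcript to accumulate before the block, and a constant offset changes only the intercept. Altered reference stability would matter, although it is the lesser concern. Declining viability could also distort late points, so it needs checking in parallel rings.

As planned, the fits will give relative stabilities, with inflated or meaningless half-lives. Instead, weigh each ring, add a fixed amount of external RNA per milligram at homogenisation, and normalise to that. Cross-check against 18S or 28S rRNA, which lasts for days, using random-primed cDNA. Take the baseline roughly 30 to 60 minutes after adding the drug, and confirm the block with a short-lived transcript such as MYC. Fit each donor and condition separately, then compare decay constants within donors. Where a transcript does not fall by about half while the tissue remains viable, report its half-life as exceeding that window. Measuring it more exactly would call for metabolic pulse-chase labelling.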